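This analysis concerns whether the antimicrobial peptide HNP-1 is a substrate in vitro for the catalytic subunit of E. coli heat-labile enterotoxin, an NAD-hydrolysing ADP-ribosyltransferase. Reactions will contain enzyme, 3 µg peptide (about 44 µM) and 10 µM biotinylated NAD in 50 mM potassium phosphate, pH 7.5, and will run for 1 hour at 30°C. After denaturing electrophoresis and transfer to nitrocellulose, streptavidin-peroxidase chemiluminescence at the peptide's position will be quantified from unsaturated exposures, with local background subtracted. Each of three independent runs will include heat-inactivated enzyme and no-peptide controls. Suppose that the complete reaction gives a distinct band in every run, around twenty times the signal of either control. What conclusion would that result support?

The measured biotin begins on NAD, and can remain there, be transferred with ADP-ribose to the peptide or the enzyme, or be released as free biotinylated ADP-ribose by hydrolysis.

The last route deserves attention because free ADP-ribose can attach to proteins non-enzymatically. Heat-inactivated enzyme would generate none, so that control would not exclude this reaction. However, free ADP-ribose cannot exceed 10 µM here, and such glycation is slow, usually needing much higher concentrations or longer incubations. HNP-1 also has no lysine, and its cysteines are in disulfides, leaving its N-terminus and arginines as possible sites. An hour at 30°C and pH 7.5 should yield only traces, whereas direct transfer to arginine is this enzyme's established chemistry. Glycation is thus an unlikely source of a strong band.

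At electrophoresis, label could travel to the peptide's position without being attached to it. Cationic HNP-1 might bind NAD, but denaturation should separate them, and any surviving association would also appear with inactive enzyme. A self-labelled enzyme fragment would appear in the no-peptide lane. A twentyfold excess over both controls argues strongly against either explanation.

At transfer, some of this roughly 3.4 kDa peptide may pass through the nitrocellulose, and only retained, accessible biotin will produce light. Such losses reduce the signal and cannot create the band. They do prevent its intensity from giving the fraction modified, which the NAD supply caps at roughly a quarter in any case.

The result would support the conclusion that HNP-1 is an in vitro substrate for ADP-ribosylation by the enterotoxin's catalytic subunit under these conditions. It would not establish the modified residue, the efficiency with natural NAD or any occurrence in vivo. Mass spectrometry showing a 541 Da addition with ordinary NAD would be the natural next step for locating the site, most likely an arginine.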